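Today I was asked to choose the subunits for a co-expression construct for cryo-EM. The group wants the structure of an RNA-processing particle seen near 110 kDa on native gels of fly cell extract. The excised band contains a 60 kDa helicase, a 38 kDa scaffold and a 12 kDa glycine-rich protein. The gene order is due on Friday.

The sum fits, but I could spend months on the wrong particle. That glycine-rich protein is probably disordered, so complexes containing it might run far higher, while its own oligomers land at 110 kDa.

I'll order the genes separately, then run each purified protein in a dilution series and the verified, chilled combinations beside extract. The construct gets whichever combination matches the band and is supported by co-immunoprecipitation. Evidence for these shifts differs from lab to lab, so I need to check on our gels before committing.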